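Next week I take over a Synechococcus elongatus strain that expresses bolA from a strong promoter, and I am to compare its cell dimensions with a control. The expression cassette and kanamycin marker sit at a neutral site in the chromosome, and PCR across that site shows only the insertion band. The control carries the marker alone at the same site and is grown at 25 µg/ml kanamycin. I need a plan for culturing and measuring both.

Strong expression of a shape regulator makes me pause over the antibiotic. When such a gene rides on a replicating plasmid, the strain may survive long term at only about a tenth of the empty-vector dose. The likely reason is that heavier selection favors cells with more plasmid copies, and so more of the harmful protein. In that case I would titrate far down and watch for lysis across several subcultures.

Here, though, the cassette is in the chromosome, and the absence of a wild-type band indicates full segregation. Every chromosome copy already carries it, and there is no plasmid whose copy number kanamycin could push upward. Lowering the dose should not lower BolA, so I will use the ordinary conditions.

1. I will streak both strains on BG-11 plates with 25 µg/ml kanamycin and freeze stocks from the first healthy growth.
2. I will repeat the PCR on the colonies I pick, with wild-type DNA alongside, as a routine identity check on inherited strains.
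3. I will start three independent liquid cultures of each strain at 25 µg/ml, under the same light, temperature and shaking.
4. I will dilute them to the same optical density and sample during exponential growth, since cell size changes with growth phase.
5. I will immunoblot equal amounts of total protein to confirm that the expression strain makes more BolA than the control.
6. I will photograph coded slides at one calibrated magnification and measure length and width with identical settings for both strains.
7. I will compare the strains using each culture's mean as one replicate.

If the expression strain grows poorly, I will look at the culture conditions and at the promoter's strength, since BolA could still be burdensome at a fixed gene dosage. For now, one batch of standard selective medium will serve both strains.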